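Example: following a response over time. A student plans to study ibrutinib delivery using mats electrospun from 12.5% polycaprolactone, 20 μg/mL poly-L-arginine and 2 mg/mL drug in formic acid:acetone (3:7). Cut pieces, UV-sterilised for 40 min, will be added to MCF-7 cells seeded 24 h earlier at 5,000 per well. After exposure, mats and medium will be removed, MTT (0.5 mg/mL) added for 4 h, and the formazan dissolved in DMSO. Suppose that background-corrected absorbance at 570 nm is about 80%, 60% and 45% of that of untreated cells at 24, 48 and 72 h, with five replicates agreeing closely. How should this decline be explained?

Let's start with what the plate reader sees. Formazan reflects the number of cells left in the well multiplied by their reducing activity, so death, slower growth, altered metabolism and cells lifted out with the mat all lower it. What would we see if no ibrutinib came out at all?

The polycation could damage membranes, but we have only 20 μg of it per 125 mg of polymer. An illustrative 1 mg piece in 200 μL could supply about 0.8 μg/mL at most, below the usual toxic range, and much will stay buried in the fibres. Acetone and most formic acid evaporate during spinning and drying. Even 0.1% residual acid would give roughly 0.1 mM, which the medium easily buffers.

Contact is harder to calculate, because a mat could scuff cells or carry some away. However, these cells have had a day to attach, and polycaprolactone is light and generally well tolerated. To explain our result, it would have to cost us over half the signal. A modest loss is more plausible, unless the piece is pressed onto the monolayer.

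Now we do the same sum for ibrutinib. That piece holds about 16 μg, equivalent to roughly 180 μM. Releasing just a tenth brings us into the range where the drug can inhibit breast cancer cells through kinases other than BTK. Of everything in the mat, only the drug is clearly present at an active dose.

The likeliest explanation is therefore released ibrutinib progressively inhibiting the cells, and a matched drug-free mat, which we would expect to read near untreated, would confirm that attribution. We should report reduced metabolic activity relative to controls. Since those controls keep dividing, slower growth alone could give 80%, 60% and 45%, without net cell loss or a steadily rising drug concentration.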